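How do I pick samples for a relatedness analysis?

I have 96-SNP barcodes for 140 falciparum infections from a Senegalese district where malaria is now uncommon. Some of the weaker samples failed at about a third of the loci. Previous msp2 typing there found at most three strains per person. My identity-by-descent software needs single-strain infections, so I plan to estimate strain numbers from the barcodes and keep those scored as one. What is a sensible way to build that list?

Use THE REAL McCOIL's categorical method with maxCOI at your locally supported maximum, three, and the starting value M0 within it. Allowing 15 or 20 is not harmless. At low transmission, single-strain samples without any heterozygous calls can receive very high estimates, especially when missing or minor-allele calls are common, so you could discard usable infections.

This behavior is known from simulations, so rerun with other caps and see who leaves your list. Jumps in fully homozygous samples are artifacts. Raise the cap if samples reaching it have heterozygosity supporting more strains.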